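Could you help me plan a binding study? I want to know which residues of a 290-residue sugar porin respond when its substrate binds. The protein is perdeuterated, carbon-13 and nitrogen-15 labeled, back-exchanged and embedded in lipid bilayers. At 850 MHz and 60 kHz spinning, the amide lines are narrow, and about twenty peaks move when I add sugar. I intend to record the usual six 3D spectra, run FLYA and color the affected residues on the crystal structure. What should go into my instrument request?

Request two additional linking spectra now, because your map depends on knowing whose peaks move. The usual six group carbons through their amide peaks. At 290 residues, coincident amides and similar carbon shifts can leave about three quarters of the chain unassigned, possibly including your binding site. One extra pair may roughly double coverage, with little gain from further spectra.

Start with (H)CANH and brief sensitivity tests. Given enough signal, add 4D (H)COCANH and (H)(CO)CACONH, which link residues through CO and CA shifts measured together. Otherwise, add 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, which reveal neighboring nitrogens directly.

Define all eight experiments in FLYA and keep shifts that agree in at least eight of ten runs. Evidence for the size of the gain is thin, so rerun with subsets of your peak lists to see where coverage flattens, then extend by hand.

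Before coloring the structure, verify each stretch in the spectra. Mark unassigned residues as unknown so that nobody reads them as unaffected by sugar.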